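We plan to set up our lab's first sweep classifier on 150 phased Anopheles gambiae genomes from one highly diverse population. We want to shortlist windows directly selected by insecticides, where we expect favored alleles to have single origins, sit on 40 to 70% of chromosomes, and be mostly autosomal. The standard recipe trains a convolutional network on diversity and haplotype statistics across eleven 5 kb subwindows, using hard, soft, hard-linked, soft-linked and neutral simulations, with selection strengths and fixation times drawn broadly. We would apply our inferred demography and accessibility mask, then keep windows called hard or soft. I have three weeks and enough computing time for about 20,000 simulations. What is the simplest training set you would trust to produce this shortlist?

Your targets are still segregating, whereas drawing fixation times means the standard recipe trains on completed sweeps. A single-origin allele at 40 to 70% produces one long, nearly uniform haplotype alongside diverse unselected chromosomes, so much of the central diversity survives.

The network might call that pattern soft, which would be harmless because you keep both hard and soft calls. But a partly swept sample also resembles the flank of a completed sweep, where recombination has let some chromosomes escape. Your true target could then be called linked and discarded, although labs report differing results on how often this happens. Broad selection strengths, the right demography and your mask do not supply the missing examples, and accuracy on completed sweeps would not reveal the loss.

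Could you simply train partial sweeps against neutrality? That would detect selected regions but probably admit their flanks too, so you still need a linked class. Soft classes add little given your expected single origins, and mostly autosomal targets let you defer a separate X model. Strong recent selection could, however, carry a haplotype across the whole 11 × 5 = 55 kb span, limiting localization even with the right classes.

I would train three classes: neutral, an ongoing single-origin sweep in the central subwindow, and the same sweep in one of the ten flanking subwindows. Sample sweeps at frequencies of about 30 to 80%, draw selection strengths broadly with onsets in the insecticide era, and apply your demography and mask throughout. Using 6,000 per class takes 3 × 6,000 = 18,000 simulations. Shortlist autosomal windows by their central-sweep probability.

As one precaution, spend the remaining 2,000 first on a pilot, checking on held-out examples that central and linked sweeps separate, and widen the subwindows if they do not.

I am fairly confident this will recover your targets better than the standard set, but much less sure that it will resolve the strongest sweeps to a single 5 kb window.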